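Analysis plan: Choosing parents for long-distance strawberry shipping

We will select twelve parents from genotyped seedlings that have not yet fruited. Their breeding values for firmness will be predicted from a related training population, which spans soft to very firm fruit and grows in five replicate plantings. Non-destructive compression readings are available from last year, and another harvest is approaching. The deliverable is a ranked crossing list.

Primary traits. The ranking depends on the genetic signal in the training phenotypes, and compression can capture much less than separate manual grades of skin and flesh. Jointly trained assessors will therefore grade skin strength by thumb rub and flesh firmness by gentle squeeze, each on nine points. They will assess three ripe primary or secondary berries per plot on harvest day, immediately after compression testing.

Adjustment. Each trait will be modeled with fixed genotype and random picking date and assessor effects. Likelihood ratio tests will evaluate these random terms and block. Adjusted means, weighted by replication, will train the genomic models.

Decision rule. Because support for manual grading comes from limited conditions, we will estimate each trait's heritability as Vg/(Vg + Ve/r), with genotypic variance Vg, residual variance Ve and r replicates. We will also correlate predictions with held-out means over 100 random 80:20 partitions. Compression will replace the grades only if it performs at least as well on both criteria. Otherwise, parents will be chosen on both skin and flesh predictions, since alleles can affect these tissues oppositely.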